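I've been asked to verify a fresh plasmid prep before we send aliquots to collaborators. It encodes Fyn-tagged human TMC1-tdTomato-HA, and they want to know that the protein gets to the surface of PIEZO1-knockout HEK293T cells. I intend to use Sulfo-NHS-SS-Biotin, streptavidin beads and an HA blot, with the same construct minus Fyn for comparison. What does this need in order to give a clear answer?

Labeling the construct and its retained control side by side, on cold, intact cells, comes first. Then I'll quench, pull down from equal amounts of lysate and blot the eluates beside their inputs.

Could a faint band mislead me? It could with Fyn-tagged mouse TMC1, which takes up little label in these cells even when it's at the surface. But this plasmid encodes the human construct, which labels well, so I have no reason to add imaging or fractionation. If the tagged lane clearly exceeds the control, I'll ship the aliquots.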